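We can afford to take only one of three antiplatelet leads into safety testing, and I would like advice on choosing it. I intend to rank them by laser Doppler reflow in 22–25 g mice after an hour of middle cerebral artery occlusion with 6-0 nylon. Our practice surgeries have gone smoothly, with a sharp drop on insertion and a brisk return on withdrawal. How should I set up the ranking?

That brisk return could make all three leads tie. Uncoated nylon acts mostly as a removable plug, and vehicle mice may regain all but about a sixth of their flow. Your ranking could then reflect mostly noise.

Give the compounds something to treat by coating the filament with collagen, which activates platelets. Heat-blunt, mark and disinfect the nylon beforehand. Dip the insertion end repeatedly into a 1 mg/ml suspension of the fibrillar collagen sold for aggregometry, then let it dry in air. Adjust the dipping until batch weight gain divided by filament count is about 5 µg. Keep the filaments dry and leave out heparin.

Control reflow should settle at around a third of baseline. That expectation is provisional, and responses to conventional antiplatelet drugs are unestablished. Start with vehicle mice and diameter-matched coated and uncoated filaments, requiring flow below 20% during occlusion and recording for an hour after withdrawal.

If the deficit persists, size your groups from that variance. Rank the leads by improvement over vehicle, then confirm your choice with swelling-corrected infarct volumes and neurological scores at 48 hours.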